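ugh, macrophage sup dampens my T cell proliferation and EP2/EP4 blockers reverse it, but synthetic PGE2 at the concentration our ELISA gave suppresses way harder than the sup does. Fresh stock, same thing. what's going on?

My best bet is that the ELISA is overreading, so you're adding more PGE2 than the sup contains. Activated macrophages also release PGD2, thromboxane and other COX products that the antibody may pick up, and medium components can inflate competitive assays too. Not every kit or system overreads, so check yours by sending an aliquot frozen at -80 °C for LC-MS/MS with a PGE2-d4 internal standard, and dose from that value. The blockers show that PGE2 contributes, but they don't validate the number.

Next likeliest is that the sup also contains cytokines or other factors that support proliferation and offset the PGE2. Also check that you matched the final concentration in the well, since sup used at 25% delivers a quarter of the measured value, and that serum and solvent match.

To separate these, make sup from macrophages stimulated with about 10 µM indomethacin present. Titrate PGE2 from 0.1 nM to 1 µM into that and into plain medium with matching indomethacin, and run your usual sup alongside. If the measured dose now matches your usual sup, other factors were offsetting it, and this is your proper add-back control. If it still suppresses too hard in both, suspect the number.

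Meanwhile, re-assay the sup at three or four dilutions against standards in matched medium, and include your synthetic PGE2 to check that stock and kit agree. Corrected values that fall with dilution suggest matrix interference, which diluting further or C18 cleanup should fix. Cross-reactivity can survive both, so without LC-MS/MS, treat the ELISA value as a probable upper estimate and don't claim a matched dose.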